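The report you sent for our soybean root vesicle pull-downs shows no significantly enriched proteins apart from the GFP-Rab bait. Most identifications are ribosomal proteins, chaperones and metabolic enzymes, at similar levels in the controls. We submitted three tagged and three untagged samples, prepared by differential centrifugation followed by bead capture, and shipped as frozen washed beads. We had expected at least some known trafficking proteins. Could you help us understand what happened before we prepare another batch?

Most likely, the beads captured GFP-Rab with few vesicles attached. Bait enrichment shows that capture and digestion worked, while the other proteins are typical background. The report alone can't establish why, but I'd consider these causes in order.

1. The vesicles were lost or damaged during centrifugation. Endosomes can sediment substantially at 10,000 to 30,000 × g, leaving soluble Rab to bind, while hard pelleting can rupture or aggregate them. Homogenize fresh roots gently in cold, detergent-free sucrose buffer with protease inhibitors, clear twice at 1,000 × g for ten minutes, and capture directly from the supernatant.

2. The beads or washes favored free bait. Porous agarose excludes most vesicles, and detergent dissolves them. Use small, nonporous magnetic beads, bind for 30 to 60 minutes, and give three or four gentle isotonic washes.

3. Little bait was on membranes. Overexpression, cleaved GFP or a C-terminal tag that blocks prenylation can all cause this. Check for fluorescent puncta and full-length protein, and choose moderately expressing roots.

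4. Material was lost after capture. Freezing can rupture vesicles, so any liquid removed after thawing could carry away their proteins. We should check whether that happened during our processing. Next time, elute before freezing, in an SDS buffer agreed with us.

Before making six more samples, split one tagged homogenate between your current method and direct capture, with an untagged control alongside. Blot each pellet, supernatant and eluate for GFP, an integral membrane marker of your target compartment, and a contaminant marker such as BiP. Target marker in a discarded pellet implicates the spins, marker left unbound suggests poor capture, and mostly soluble GFP points to the bait.

Resubmit once the target marker is clearly enriched over the control, ideally with four replicates. If direct capture fails, try gradient-enriched membranes as input, or TurboID-Rab for transient partners. Meanwhile, send us your spin settings, buffers and bead type, and we can check the unfiltered data for trafficking proteins found only in tagged samples, which missing values can exclude from statistical testing.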